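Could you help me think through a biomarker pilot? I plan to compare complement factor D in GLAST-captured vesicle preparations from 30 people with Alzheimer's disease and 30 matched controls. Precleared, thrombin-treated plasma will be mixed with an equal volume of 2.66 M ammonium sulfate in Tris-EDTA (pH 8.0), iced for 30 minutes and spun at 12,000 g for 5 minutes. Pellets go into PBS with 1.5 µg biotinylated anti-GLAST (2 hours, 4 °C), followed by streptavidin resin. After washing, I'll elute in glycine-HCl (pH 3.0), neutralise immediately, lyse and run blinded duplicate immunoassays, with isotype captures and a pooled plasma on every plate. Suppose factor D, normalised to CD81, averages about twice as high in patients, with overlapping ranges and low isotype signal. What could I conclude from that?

Your first step gives 1.33 M ammonium sulfate, about a third of saturation. That should bring down vesicles with immunoglobulins and other proteins, leaving most small, soluble factor D in the supernatant. Could the salt rupture or clump the vesicles? Brief, cold salting out is generally gentle and largely reverses on dilution. Some losses are plausible, but creating a twofold difference would require them to differ substantially between identically handled groups, which seems unlikely.

At capture, remaining free factor D could stick to antibody or resin, but the low isotype signal argues against that, or nonspecifically trapped clumps, dominating. Factor D adsorbed to GLAST-positive vesicles would still come through. Acid elution leaves the biotinylated antibody largely on the resin, and lysis then pools any retained surface protein with internal cargo. Since circulating factor D comes mainly from fat and is cleared by the kidneys, compare the result with plasma factor D, BMI and renal function.

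The final number also depends on CD81, which marks only some vesicles. Halving CD81 would double your ratio without changing factor D, so inspect both measurements separately.

Provided the confidence interval excludes no difference, you could conclude that GLAST-captured preparations from patients contain about twice as much factor D per unit CD81. That is a reasonable pilot association worth testing in an independent cohort. The overlap limits its use as a standalone diagnostic, and showing that the protein was made by astrocytes or carried inside vesicles would take separate experiments.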